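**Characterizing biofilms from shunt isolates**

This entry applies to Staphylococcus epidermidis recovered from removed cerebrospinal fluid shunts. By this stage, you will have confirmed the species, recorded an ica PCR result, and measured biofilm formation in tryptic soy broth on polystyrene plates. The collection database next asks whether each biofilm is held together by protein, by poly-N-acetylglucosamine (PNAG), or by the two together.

1. **Prepare washed replicate wells.** Include known PNAG-dependent and PNAG-independent strains, plus a buffer control for each reagent. Skip biofilms near background, whose loss cannot be measured.

2. **Always test with dispersin B.** Use 20 µg/ml at 30°C for 30 minutes. This step matters most because the enzyme cleaves PNAG. The customary reagent, periodate, can leave PNAG-dependent biofilms intact even while stripping the positive control, probably because ring opening leaves the backbone uncut.

3. **Digest separate wells with proteinase K.** Use 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, at 37°C for two hours. Detachment shows a need for protein but does not exclude a need for PNAG.

4. **Add periodate wells when checking new strains or media.** Use 10 mM sodium metaperiodate in 50 mM acetate, pH 4.5, at 37°C for two hours. Experience differs, and some labs find every biofilm they test sensitive. Blot-positive films that resist this step but detach in step 2 reveal the problem locally.

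5. **Quantify with crystal violet.** Percentage removal is 100 × (1 − treated/control) after blank correction. Compare it with the references and replicate variation so that noise is not scored as sensitivity.

6. **Blot for PNAG.** Boil equal amounts of cells for five minutes in 0.5 M EDTA, treat the supernatant with proteinase K, and probe a dot blot with anti-PNAG antibody. A positive PCR does not establish production.

7. **Assign the type from the enzymes and blot.**
   - Enter "mixed" when both enzymes work.
   - Enter "PNAG-dependent" when dispersin B is the only effective enzyme, whatever periodate does.
   - Enter "protein-dependent, PNAG-independent" when only proteinase K works and the blot is negative. If it is positive, note PNAG with no demonstrated structural role.
   - Suspect another carbohydrate when periodate works but dispersin B and the blot are negative, since periodate is nonspecific.
   - Enter "unresolved" when nothing works.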